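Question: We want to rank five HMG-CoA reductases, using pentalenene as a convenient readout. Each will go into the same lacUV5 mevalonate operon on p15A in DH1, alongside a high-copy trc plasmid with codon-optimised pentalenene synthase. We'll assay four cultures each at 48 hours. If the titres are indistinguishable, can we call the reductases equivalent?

Best answer: You are judging an early reaction through a later one. A reporter step only reveals differences while it has spare capacity. Once it is saturated, good and mediocre suppliers look alike.

Your reporter is the synthase. If it can't clear FPP, a better reductase may add no pentalenene, and FPP inhibition of mevalonate kinase probably flattens the differences further. A tie could therefore hide your best enzyme.

Pentalenene synthase can be limiting under trc even when codon-optimised and on a high-copy plasmid. Put it under T7, which roughly triples titre with this enzyme, and screen in DH1(DE3) with the operons still under lacUV5. Include trc controls in that host for a couple of reductases, and measure intracellular FPP if possible. If FPP remains high under T7, the readout is still suspect. If it is low, titre is a much better guide to upstream supply.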